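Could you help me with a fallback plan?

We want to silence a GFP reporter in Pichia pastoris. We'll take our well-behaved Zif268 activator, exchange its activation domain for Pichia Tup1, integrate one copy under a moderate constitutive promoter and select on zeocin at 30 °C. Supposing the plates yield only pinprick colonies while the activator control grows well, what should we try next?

Look first at how little sequence your protein needs in order to bind. Any short motif occurs by accident near many genes. Turning those genes up a little may be harmless, while turning a single indispensable one off can halt division.

Zif268's nine-base site should occur roughly 70 times by simple arithmetic in a genome of Pichia's size, and each match is somewhere Tup1 might act. Repeating the electroporation or lowering the zeocin would then get you nowhere, and your healthy activator would be false reassurance.

In S. cerevisiae, Zif268 is tolerated in activators yet gives no pickable colonies when joined to Tup1, even at moderate expression, probably through this stray silencing. TetR–Tup1, with its 19-base operator, represses and grows normally. For Pichia this is only a suspicion, so test it before trying weaker promoters, an unproven cure.

Build TetR, an SV40 nuclear localisation linker and your Tup1, in that order, and put four tet operators in the reporter promoter. Transform it beside the Zif268 version and an empty vector, keeping promoter and locus the same. If Zif268 is the trouble, the TetR colonies should keep pace with the empty vector. Then confirm that they repress GFP.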